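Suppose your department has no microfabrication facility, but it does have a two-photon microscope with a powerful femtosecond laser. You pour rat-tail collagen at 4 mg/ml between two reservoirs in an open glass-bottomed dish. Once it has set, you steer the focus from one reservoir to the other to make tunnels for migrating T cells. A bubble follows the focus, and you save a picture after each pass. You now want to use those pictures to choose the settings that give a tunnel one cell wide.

Those pictures arise because the laser creates gas that pushes the fibres apart, a process called cavitation. You have photographed a space propped open by a bubble, which may last tens of seconds or two hours. In newly set collagen, the tunnel shuts when that bubble collapses, probably because the network is still too weak. An open dish offers no protection.

So pour today, keep the gel hydrated, and write about 24 hours after it sets. In this collagen, that wait allows stable tunnels roughly 8 µm across.

Anchor the gel by pretreating the glass with aminosilane and then glutaraldehyde. Find your microscope's cavitation threshold in day-old gel at each depth, remembering that dose follows power divided by scan speed. Let all the gas disappear, measure cross-sections by confocal reflectance, and run 0.5 µm fluorescent beads between the reservoirs before adding T cells. Choose your settings from those measurements.

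The support for waiting a day is qualitative, and the minimum is unknown. To find yours, write identical tunnels at several gel ages and see which reliably carry beads.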